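Seeing DNA of the predicted length, one might conclude that a reverse transcriptase has switched onto the intended second template. But it also jumps onto spare copies of its first template, making similarly sized products, and sequencing is needed to apportion the band. A size that fits a prediction can fit other explanations too.

Exercise.

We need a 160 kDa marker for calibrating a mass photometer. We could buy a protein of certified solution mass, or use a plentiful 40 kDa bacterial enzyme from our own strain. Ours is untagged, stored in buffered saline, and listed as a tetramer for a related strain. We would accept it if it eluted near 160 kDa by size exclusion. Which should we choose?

Solution. Accepting the homemade marker treats an elution position as proof of composition, just as product length was treated as proof of origin. Here the unintended product could be a compact 240 kDa hexamer. Calling it 160 kDa would make subsequent masses read low.

Buy the certified protein. A whole-number column result can agree with a database and still miscount subunits, and one strain-specific cysteine can change the assembly. To qualify your enzyme later, compare its sequence with the listed one, run SDS-PAGE with and without reductant, and follow up linked dimers with native masses with and without DTT. Use native mass spectrometry across 0.2–40 µM, then independently calibrated photometry near 100 nM, to check that one species persists on dilution.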